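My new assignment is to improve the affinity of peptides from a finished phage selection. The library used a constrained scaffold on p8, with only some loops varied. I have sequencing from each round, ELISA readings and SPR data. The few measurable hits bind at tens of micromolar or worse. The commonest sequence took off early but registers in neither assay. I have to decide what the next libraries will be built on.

What would a real but very weak binder look like here? Avidity would carry it through panning, and both assays would miss it. That describes my commonest sequence, so demanding a positive assay might cost me the parent with the most room to improve. I'll advance it provisionally beside the best confirmed hit. I don't know how often this pays off, and a growth advantage remains possible.

I therefore need tests that work without a Kd. One is competition of titrated phage by a confirmed peptide, although a negative cannot exclude a different site. The other is a pooled, single-position NNK scan of all non-cysteine residues, panned for about two rounds. From frequencies before (F0) and after (F1), I'll score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Matching recovery and preferences without target would end its candidacy.

If it survives, the previously unvaried loops get fully randomized in separate libraries, with the original loops fixed, still on p8 to preserve avidity. Only improved clones graduate to p3, and SPR on folded descendants gives the verdict.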